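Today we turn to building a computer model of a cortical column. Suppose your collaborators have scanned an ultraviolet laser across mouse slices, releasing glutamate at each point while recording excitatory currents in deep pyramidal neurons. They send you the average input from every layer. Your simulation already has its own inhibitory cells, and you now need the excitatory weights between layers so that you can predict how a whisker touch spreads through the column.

Use those averages and you will count inhibition twice. Released glutamate also drives parvalbumin interneurons, whose early spikes seem to stop some presynaptic excitatory cells from firing. Your weights start out too small, by different amounts in different layers, so no overall scaling repairs them. Blocking GABA-A receptors would only make the slices epileptiform. Instead, ask for maps in which halorhodopsin silences the parvalbumin cells, with yellow light running from 7 ms before each flash until 60 ms afterward. Take your weights from those maps, and treat even these as lower bounds.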